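When a labelling method reaches only part of a population, the rest is easily credited to some other group. In the developing mouse cortex, a small dose of tracer misses the oldest neurons when it is used to find those wired to lower brain regions. Classify by elimination, and that cohort lands in the wrong category in brain after brain.

Cardiac researchers face a version that depends on timing. Shortly after a heart attack, most activated mouse fibroblasts have yet to show their fluorescent reporter, probably because it lags. The "negative" sample is then rich in activated cells, and comparisons are blunted.

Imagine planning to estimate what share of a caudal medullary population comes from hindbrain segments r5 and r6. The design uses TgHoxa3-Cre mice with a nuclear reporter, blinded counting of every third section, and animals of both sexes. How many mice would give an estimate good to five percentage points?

Sample size governs scatter, but this estimate also depends on the driver's reach. Like the tracer and the heart reporter, it leaves out a subset: TgHoxa3-Cre marks r5 and rostral r6, but not caudal r6. Any neurons born there will be credited elsewhere, and more mice will merely tighten the interval around too low a share. Since the omission is one of place, a later harvest won't help.

Base the estimate on MafB-Cre, which covers all of r6. First cross both lines and Egr2-Cre to the same reporter, and verify their limits at about E11.5, using the Egr2-Cre r5 stripe as a landmark. Together they distinguish r5, rostral r6 and caudal r6. Check that the neurons don't activate MafB-Cre late, which would inflate the share. Then calculate the number of mice from the variation between animals in a MafB-Cre pilot.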